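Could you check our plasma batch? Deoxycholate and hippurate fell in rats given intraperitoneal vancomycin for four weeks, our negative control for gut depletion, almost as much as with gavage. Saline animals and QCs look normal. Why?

The likeliest explanation is that intraperitoneal vancomycin reached the gut and suppressed the bacteria anyway. Despite mainly renal clearance, repeated injections can lower secondary bile acids and hippurate in rats much as gavage does. Delivery through bile is plausible but unproven. I can't inspect the batch from here, but normal saline animals and QCs argue against a general analytical failure.

I'd check these in order:

1. Test for gut exposure by measuring vancomycin in feces or cecal contents, alongside 16S profiling or baiCD qPCR. Drug in the gut with lost deoxycholate producers would confirm it. A high cholate to deoxycholate ratio or falls in other secondary bile acids are quick supporting clues. Taurine-conjugated primary bile acids tend to rise with gavage but may not after injection, so normal levels don't exclude gut effects.
2. Look for transfer or misdosing. Shared cages allow coprophagy, and injections can enter the cecum. Review housing and records, particularly if only some rats are affected, and house groups separately.
3. Check for toxicity using weights, food intake and creatinine. Reduced eating can lower hippurate, which would call for a lower dose or pair feeding. Kidney impairment usually raises it. Hippurate also depends on host glycine conjugation, so its fall alone doesn't prove depletion.

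Also compare internal standard areas across groups, since pooled QCs can hide suppression specific to treated animals.

For now, don't treat this group as having an intact microbiota or subtract it as a systemic baseline, which could underestimate bacterial effects. Compare each route with its own vehicle. Next time, pilot a shorter course with fecal monitoring, or test bacterial mediation by transferring microbiota into undosed rats.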